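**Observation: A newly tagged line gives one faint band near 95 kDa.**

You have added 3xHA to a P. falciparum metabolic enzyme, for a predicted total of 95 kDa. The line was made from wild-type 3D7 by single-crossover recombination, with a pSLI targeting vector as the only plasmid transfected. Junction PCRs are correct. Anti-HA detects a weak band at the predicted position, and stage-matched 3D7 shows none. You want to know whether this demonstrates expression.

**Assessment**

A band here needs extra controls when parasites have received HA-tagged Cas9, which can persist and give signals at roughly 168 and 95 kDa. This line arose by single crossover and never received Cas9. The wild-type comparison is therefore the right one, and the band can be read as the tagged enzyme.

**Action**

1. Check a loading control or total protein stain to confirm that the 3D7 lane holds at least as much material as the tagged lane.
2. Repeat the blot with an independent harvest, taken at the stage when the gene is most strongly transcribed.
3. If the signal is too weak for a clear figure, load more parasites in both lanes, verify transfer, and adjust the antibody concentration or exposure.
4. Report expression on the basis of correct integration and a reproducible band of the predicted size that the parent lacks.

Faintness alone is no reason to doubt the assignment, since many enzymes are present at low levels. You can proceed to localisation or a time course.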